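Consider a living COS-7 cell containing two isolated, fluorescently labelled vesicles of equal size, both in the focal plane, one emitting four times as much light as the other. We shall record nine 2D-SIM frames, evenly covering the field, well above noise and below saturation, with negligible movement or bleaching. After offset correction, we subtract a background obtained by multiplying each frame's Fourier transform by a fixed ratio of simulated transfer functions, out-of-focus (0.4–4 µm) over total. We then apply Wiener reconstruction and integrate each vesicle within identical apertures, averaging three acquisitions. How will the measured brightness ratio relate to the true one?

I want to know whether any step treats a bright object differently from a dim one. Conventional 2D-SIM reconstruction is built for thin, stationary specimens near the focal plane, with fluorescence proportional to excitation and a uniform illumination pattern. A living COS-7 cell has some depth and can move, but these two vesicles are in focus, effectively still, evenly illuminated and unsaturated. They have the properties the method relies on.

My main worry would be that background subtraction takes proportionally more from the dim vesicle, as a threshold or a constant subtraction would. Here, though, the background is the frame's own spectrum multiplied by a fixed function. Subtracting it simply multiplies the spectrum by one minus that function, which is a linear filter. It does remove some real in-focus signal, especially at low spatial frequencies, but the fraction depends on an object's shape and not its brightness. Two vesicles of equal size at the same focus lose the same fraction. Even an imperfect simulated transfer function affects both alike. Band separation, shifting and Wiener filtering are also linear once their parameters are set for the image, and identical apertures capture the same fraction of each reconstructed profile.

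I also wonder about residual light from the rest of the cell, since a common additive background would pull the ratio towards one. To lower it from 4 to 3.5, the residue in each aperture would have to be a fifth of the dim vesicle's signal. That seems unlikely for isolated, clearly detected vesicles after a filter that strongly suppresses diffuse haze, with the camera offset already removed.

I therefore expect the measured ratio to be close to the true 4:1, apart from small noise. The absolute integrated intensities will change, but by a common factor that cancels in the ratio.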